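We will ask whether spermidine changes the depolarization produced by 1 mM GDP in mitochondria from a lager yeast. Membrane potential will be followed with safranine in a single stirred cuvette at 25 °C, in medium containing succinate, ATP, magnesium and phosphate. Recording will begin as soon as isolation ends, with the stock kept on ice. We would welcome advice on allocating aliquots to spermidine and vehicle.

Any allocation will assume that portions of one fresh batch are interchangeable, although they are measured in succession. Balanced designs tolerate a slow slide in the material. They cannot absorb a single early step, because only one condition is measured before it, and the step is then scored as an effect of that condition.

There is reason to suspect such a step here. In baker's yeast mitochondria, GDP can stimulate respiration about 2.3-fold in the opening trace, then about 1.25-fold for hours, while depolarization shrinks from over 20 mV to around 4. Should your yeast share this behaviour, spermidine would seem to enhance depolarization if it went first and to suppress it if vehicle did. The pattern is known from only one strain, and its cause is unsettled, so the proposal should test for it.

I suggest assigning the first aliquot to neither group. Record its GDP response untreated, and present it separately. Start vehicle recordings 15–30 minutes later, and continue until two consecutive depolarizations agree within your normal repeatability. Check that safranine can resolve this settled response, which may be only a few millivolts, and use its scatter to choose the number of replicates. Then allocate spermidine and vehicle in balanced order, noting each time since isolation, and reserve a last vehicle aliquot to verify that the response stayed level.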